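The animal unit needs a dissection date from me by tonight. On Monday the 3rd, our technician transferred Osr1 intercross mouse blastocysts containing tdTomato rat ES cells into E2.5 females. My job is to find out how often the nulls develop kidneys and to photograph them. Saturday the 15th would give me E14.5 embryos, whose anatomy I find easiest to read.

I should book Friday the 14th, which is E13.5. Kidneys are only likely in nulls whose tails are some 30–40% rat, and E14.5 is about as long as those embryos last. Saturday leaves no margin.

Both figures are provisional, so I will log deaths and plot each live null's kidney count against its tdTomato-positive tail fraction from the cytometer. I will report nulls with kidneys divided by live null chimeras, separately on either side of the threshold. For photographs of developing nephrons, I can grow explants for another five to seven days.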